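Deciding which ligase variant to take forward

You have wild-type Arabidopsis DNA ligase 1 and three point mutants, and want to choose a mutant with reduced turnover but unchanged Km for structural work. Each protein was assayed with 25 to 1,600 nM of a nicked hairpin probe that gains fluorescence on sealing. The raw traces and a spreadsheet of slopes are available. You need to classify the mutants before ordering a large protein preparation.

Fitting the whole spreadsheet could select the wrong mutant. Beyond about 300 nM, a beacon's signal may trail the reaction, pulling fitted Vmax and Km downward. The size of the bias is unknown, and it need not cancel between proteins. Allowing for substrate inhibition can simply turn the artefact into a Ki.

To obtain comparable constants, proceed as follows.

1. Reopen the traces and mark any delayed rise or rate that decreases with added probe. Put the cutoff safely beneath these. Do not rely on 300 nM alone, because it has not been shown to hold for other probes or enzymes.

2. Rebuild each series below the cutoff, even if saturation is lost. For Km around 120 nM, run triplicates of 11, 22, 45, 75, 110, 150, 190 and 225 nM. Supply saturating ATP and roughly 1 nM protein, lowering it if substrate disappears too rapidly. Include 300, 600 and 1,200 nM as diagnostics, and inspect these new traces too.

3. Calibrate with dilutions of nicked probe and of sealed probe assembled from a full-length strand in place of the two fragments. Both fluoresce, so use the sealed slope less the nicked slope as the conversion factor.

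4. Challenge any downturn on a urea gel. Use fluorescently end-labelled substrate without quencher, identical conditions, all concentrations and an early stop. Calculate product as ligated fraction times substrate concentration, since the fraction declines without any inhibition. Only falling gel rates support an inhibition model. Restore high concentrations that lack a lag and agree with the gel.

5. Divide accepted initial slopes by the conversion factor. Fit v = Vmax[S]/(Km + [S]), obtain kcat = Vmax/[E], and document each exclusion.

6. Repeat each fit without its highest concentration to check stability. Measure any mutant whose Km nears or passes the ceiling by gel time courses.

Classify the mutants only then. Turnover is extrapolated and Km may be uncertain by roughly a third, so small differences should not decide the choice.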